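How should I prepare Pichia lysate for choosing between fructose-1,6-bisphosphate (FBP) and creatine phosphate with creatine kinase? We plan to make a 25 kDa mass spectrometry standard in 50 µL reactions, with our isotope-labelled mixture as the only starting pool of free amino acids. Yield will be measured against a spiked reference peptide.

People often worry that differing ATP levels distort a luciferase readout, but you're measuring the product directly.

The subtler issue is ranking unlike candidates after one treatment, which can shortchange one of them. Lung cells grown from stem cells, for instance, look less authentic on the fibroblasts that donor cells need. In Pichia, desalting probably strips out small molecules that glycolysis requires, so FBP loses despite being able to win about twofold in crude lysate. Adding NAD and phosphate doesn't appear to fix that.

This misleads you only if crude lysate is an option. Yours must be cleared of native amino acids, which would dilute the label, so a crude-lysate victory couldn't change your choice.

Gel-filter or dialyse the whole batch as usual. Compare the sources there, starting at 20 mM with 35% lysate and no-template controls, and take creatine phosphate with its kinase as your default.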